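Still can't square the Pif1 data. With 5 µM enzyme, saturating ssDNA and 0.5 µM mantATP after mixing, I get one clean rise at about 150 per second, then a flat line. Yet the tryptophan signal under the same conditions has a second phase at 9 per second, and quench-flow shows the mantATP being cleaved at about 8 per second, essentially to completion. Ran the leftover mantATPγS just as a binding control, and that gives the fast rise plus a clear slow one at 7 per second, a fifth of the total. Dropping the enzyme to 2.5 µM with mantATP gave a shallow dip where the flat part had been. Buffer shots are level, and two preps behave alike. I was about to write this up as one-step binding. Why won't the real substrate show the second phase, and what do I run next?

Most likely the second phase is there with mantATP, but two opposing signals cancel. A conformational change at 7 to 9 per second brightens the mant, as you see with mantATPγS. With mantATP, cleavage follows quickly and some mantADP dissociates, lowering the fluorescence at the same observed rate. At 5 µM enzyme the two happen to balance, whereas at 2.5 µM less product stays bound and you get a dip. I wouldn't write this up as one-step binding.

Run an enzyme series next, at about 1.5, 2.5, 5, 10 and 15 µM if solubility allows, with 0.25 µM mantATP and ssDNA saturating throughout. Cancellation predicts that the slow amplitude goes from negative through zero to positive as more product stays bound. If protein is short, the 10 µM shot is the most informative.

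Then titrate mantADP with Pif1 and ssDNA at the same optical settings. That gives you the product's affinity and bound brightness, which should predict the final level of each mantATP trace, with a bound fraction of about [E]/([E] + Kd). Also chase that complex with 1 mM unlabeled MgADP, since this explanation needs product binding to equilibrate faster than about 8 per second.

The alternative is that the bright state is cleaved too quickly to accumulate, and bound mantADP is about as bright as the initial complex. In that case, raising the enzyme will remove the dip without producing much of a rise. Either outcome is compatible with a second step. To establish that it precedes cleavage, check that mantATPγS remains intact over the first second and gives the slow tryptophan phase too, because some helicases do hydrolyze it.

If you can't get the enzyme well above the mantADP Kd, try an analog whose diphosphate binds tightly enough to stay bound. Deac-aminoATP is one candidate, but first measure its diphosphate's Kd with Pif1 and ssDNA, and check that the triphosphate binds quickly and is cleaved. A different label may have different rates or sense a different change.

If the mant amplitudes stay too small, excite at 290 to 295 nm and collect mant emission above 400 nm, as energy transfer weights the states differently. Finally, fit the mant, tryptophan and quench-flow data together to a scheme with binding, isomerization, cleavage and reversible product release, keeping the traces unnormalized because the amplitudes carry your evidence.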